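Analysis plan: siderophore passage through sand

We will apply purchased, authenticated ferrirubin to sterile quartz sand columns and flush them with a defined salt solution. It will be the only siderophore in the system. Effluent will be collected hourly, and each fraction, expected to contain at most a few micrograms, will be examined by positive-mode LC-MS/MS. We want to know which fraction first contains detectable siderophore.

We will measure the intact iron complex. That choice would be inadequate if we had to decide whether a scarce unknown carried cis or trans anhydromevalonyl groups, because ferrirubin and its cis isomer, ferrirhodin, do not appear to be distinguished by their fragments. Such a question calls for removing the iron and comparing the protonated ligand's fragmentation with both iron-free standards.

Here, the only siderophore entering the columns is one whose identity is already certified, and sterile sand will produce no others. Detection is the whole task, so iron removal would add handling without informing the result.

We will establish retention time, precursor mass and characteristic fragments from the ferrirubin stock. Dilutions in blank effluent will set the detection limit. Effluent from an undosed column will reveal background signals, and solvent injections will reveal carryover. A fraction will count as positive when its signal exceeds the detection limit and its retention time and fragments agree with the stock. We will report the earliest positive fraction for each column.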